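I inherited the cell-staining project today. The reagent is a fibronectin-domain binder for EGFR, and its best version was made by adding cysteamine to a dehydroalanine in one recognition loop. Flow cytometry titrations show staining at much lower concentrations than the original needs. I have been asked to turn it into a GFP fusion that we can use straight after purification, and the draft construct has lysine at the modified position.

I can't promise that lysine will keep the better staining. Going through dehydroalanine leaves both D and L residues and might reshape the loop, whereas my fusion will be entirely L. Precedent is sparse, so I need my own answer. Before building the fusion, I'll titrate the original, the adduct, the lysine mutant and chemically treated lysine mutant on one batch of cells. The treated mutant will expose any processing effect. Unless plain lysine reproduces the adduct's binding, I'll keep the modification step and attach a dye instead.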